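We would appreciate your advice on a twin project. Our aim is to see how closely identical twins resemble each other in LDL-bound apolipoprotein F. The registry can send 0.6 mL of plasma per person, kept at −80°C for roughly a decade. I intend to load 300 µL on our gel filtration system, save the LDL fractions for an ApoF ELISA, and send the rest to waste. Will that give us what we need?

Keep every fraction until past albumin, and count the ApoF peak at about 96 kDa together with the LDL peak. Working experience with human plasma at −80°C is that LDL fractions lose around a fifth of their ApoF in half a year and hold very little after long storage. The 96 kDa peak appears meanwhile, likely from ApoF leaving LDL, and your plan would discard it.

Collect 1 mL fractions, using cholesterol to find LDL and size standards to find the later region. Multiply ApoF concentration by volume for each fraction, total both peaks from valley to valley, and divide by your 0.300 mL load. Match storage time and anticoagulant across the twins. Include one of the oldest samples beside fresh plasma in the same anticoagulant, both with normal triglycerides. An extra peak in the registry sample alone supports the addition.

New samples run within two months would be better, because summing is not shown to recover the original amount. Unless you can recall the twins, use the two-peak total and publish it as an estimate.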